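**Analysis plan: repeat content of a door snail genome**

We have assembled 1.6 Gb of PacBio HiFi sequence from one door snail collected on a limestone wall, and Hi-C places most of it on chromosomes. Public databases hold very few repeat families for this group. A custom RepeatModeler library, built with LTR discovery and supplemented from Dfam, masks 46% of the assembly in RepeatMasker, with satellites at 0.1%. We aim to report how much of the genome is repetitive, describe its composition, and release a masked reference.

The near absence of satellites in so large a long-read assembly needs checking. Long arrays can escape both library discovery, which targets interspersed elements, and RepeatMasker's short-unit tandem search. We will therefore treat 46% as a lower bound. The shortfall could be negligible or reach tens of percentage points, and there is too little evidence to predict it.

1. We will hardmask interspersed repeats in a working copy to avoid recounting them.
2. Each scaffold will go through Tandem Repeats Finder with `2 7 7 80 10 50 500 -d -h -l 10`. We will adopt a maximum period of 2000 if it appreciably raises coverage on a test chromosome.
3. Hits will be converted to zero-based BED and merged. The total will be the length of their union with RepeatMasker intervals divided by assembly length, with added tandem bases listed separately.
4. That union will softmask the original assembly, and we will confirm that it largely spares transcript-supported coding exons.
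5. Class percentages will be given as ranges across this annotation and HiTE, since similar interspersed totals can conceal different classifications.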